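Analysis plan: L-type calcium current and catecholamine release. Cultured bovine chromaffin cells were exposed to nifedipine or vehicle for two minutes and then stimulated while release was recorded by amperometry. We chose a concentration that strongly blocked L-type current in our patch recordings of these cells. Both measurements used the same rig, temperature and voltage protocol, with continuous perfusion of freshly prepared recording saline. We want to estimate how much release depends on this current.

We will analyze the data at the chosen concentration without further calibration. A dose established in saline becomes doubtful when it is transferred to culture medium, where a blocker can lose much of its effect within minutes, even without serum. Such a design would require measuring block with drug incubated in that medium. Here, release and block were measured in the same fresh saline under the same conditions, so the existing calibration applies.

For each cell, we will integrate the baseline-subtracted amperometric current over a fixed window. We will average these charges by treatment within each culture preparation and calculate percentage inhibition as 100 × (1 − mean charge with nifedipine / mean charge with vehicle). We will report the mean and its 95% confidence interval, treating preparations as the independent replicates.

A reduction will support a contribution from L-type current, subject to the drug's selectivity. A narrow interval around zero will count against a substantial contribution under this stimulus, because strong block is established for these conditions.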